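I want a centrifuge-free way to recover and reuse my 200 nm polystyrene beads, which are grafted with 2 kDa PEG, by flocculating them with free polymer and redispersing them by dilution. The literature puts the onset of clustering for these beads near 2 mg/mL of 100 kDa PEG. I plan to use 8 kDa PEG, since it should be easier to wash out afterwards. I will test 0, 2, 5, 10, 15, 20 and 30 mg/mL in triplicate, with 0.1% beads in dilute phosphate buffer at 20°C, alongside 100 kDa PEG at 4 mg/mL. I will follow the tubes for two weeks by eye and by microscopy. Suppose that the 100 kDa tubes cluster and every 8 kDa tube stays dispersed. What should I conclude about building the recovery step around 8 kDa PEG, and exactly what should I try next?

Depletion attraction depends on both the osmotic pressure of the free polymer and the thickness of the zone it is excluded from. My 100 kDa PEG has a coil radius of roughly 15 nm, against about 4 nm for 8 kDa. The smaller polymer supplies more molecules per milligram, which nearly compensates on ideal hard spheres, so I would expect such spheres to cluster well below 30 mg/mL.

My beads are not hard spheres, though. The grafted layer is probably a few nanometres thick, and short chains may partly enter it, weakening their exclusion. Any residual charge also repels over several nanometres in dilute phosphate. Both effects could erase most of a short-range attraction while leaving the longer reach of 100 kDa PEG largely intact. The published onset therefore does not transfer reliably.

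Clustering in the 100 kDa tubes would rule out beads that simply cannot flocculate. Slow encounters are an unlikely explanation, since these beads at 0.1% collide on a timescale of seconds and I am waiting two weeks. Microscopy should catch clusters too small to settle. I would believe the negative result, but only for this buffer and up to 30 mg/mL, which is still below the roughly 60 mg/mL where 8 kDa coils overlap.

Higher concentrations have a reasonable chance of working, but they erode my reason for choosing the short polymer. At 100 mg/mL I would have 25 times as much PEG to remove as in the control, and the more viscous, denser liquid would slow the settling of barely sinking polystyrene. Screening the charge could lower the requirement considerably, although I cannot tell beforehand whether charge or the brush matters more.

I would neither build around 8 kDa yet nor abandon it. Next I will test 0, 30, 50, 75, 100 and 150 mg/mL in triplicate, each with and without 100 mM NaCl, keeping the 100 kDa control. The salt-only tubes will expose ordinary salt aggregation. I will adopt the lowest concentration that settles overnight and returns to single beads after decanting and tenfold dilution. If none does, I will develop the recovery step around 100 kDa PEG.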